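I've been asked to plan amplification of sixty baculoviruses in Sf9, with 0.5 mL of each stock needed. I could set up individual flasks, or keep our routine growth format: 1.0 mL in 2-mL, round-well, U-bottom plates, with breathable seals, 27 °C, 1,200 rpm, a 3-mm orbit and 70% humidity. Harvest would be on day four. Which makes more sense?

Drying out is the familiar objection to plates, but the seal and humidity cover a run this short.

I would, however, be reusing a growth setting for cells that get bigger. Larger particles drop faster, so trouble follows if the mixing is only sufficient for the starting size. That is how infected Sf9 end up settling at 800-1,000 rpm and giving erratic stocks.

Our routine is already 1,200 rpm, the speed that supports swollen cells in exactly this well shape, orbit and volume, with titers comparable to conventional cultures. Sixty flasks would only add work. I'll use the plate and keep the settings unchanged through harvest.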